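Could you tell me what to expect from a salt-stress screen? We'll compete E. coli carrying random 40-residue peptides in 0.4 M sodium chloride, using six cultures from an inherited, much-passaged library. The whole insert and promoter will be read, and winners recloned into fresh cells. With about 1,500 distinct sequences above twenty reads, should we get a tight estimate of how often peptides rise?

Many would fear hitchhiking chromosomal mutations, but recloning will expose those among your winners.

I'd look instead at the step from "distinct" to "independent". In anything handed down through many generations, items can differ and still trace back to one source. Counting them separately gives that source extra influence while making the evidence look more plentiful.

In your library, passaging may have surrounded some original peptides with variants a residue or two away. They can clear twenty reads and recur in all six cultures, and variants of a true winner may all pass recloning too. Expect an interval that looks tight, then, but may not deserve to. A big salt-tolerant family would exaggerate the rate, while a big sensitive one would depress it.

Find out how many families you have before estimating anything. Plot the Hamming distance for every pair, counting flank mutations. Unrelated 40-mers differ at around 38 positions, and near matches essentially never occur by chance. Join sequences by single linkage, choosing a cutoff where moving it changes nothing, and tabulate sizes and hits per family. Keep the member with the smallest fitness error, since keeping the fittest would favour big families again. Your estimate is the fraction of those representatives that rise significantly, with the family total as its sample size.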